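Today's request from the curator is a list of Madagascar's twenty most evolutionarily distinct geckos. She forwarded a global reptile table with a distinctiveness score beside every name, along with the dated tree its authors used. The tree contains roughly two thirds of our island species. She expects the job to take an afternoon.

First I must separate tree-derived scores from those imputed for absent geckos. Imputation can inflate or deflate values, so one sort could admit or drop the wrong species. I'll sample complete dated trees for the whole clade, fixing the molecular topology and constraining missing species to their genera. For each species, I'll sum branch length divided by descendant count from root to tip, rank the medians across trees, and then select Madagascar's geckos. Reports of the bias disagree, so I'll plot old against new scores for both groups to check ours.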